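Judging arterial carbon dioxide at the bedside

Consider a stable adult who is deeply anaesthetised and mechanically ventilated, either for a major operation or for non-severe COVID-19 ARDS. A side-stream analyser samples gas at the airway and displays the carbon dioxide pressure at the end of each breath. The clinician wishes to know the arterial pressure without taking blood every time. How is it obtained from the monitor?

Taking the display at face value understates the answer, typically by about 5 mm Hg in surgery and twice that in ARDS, because gas from dead space dilutes the sample. Provided the circulation can withstand a pause, hold the lungs at end-inspiration for 10 seconds, allow 4 seconds of expiration, and read the end of that breath. The average deficit disappears, giving a figure 1–2 mm Hg over the arterial one, although the dead space itself may remain. Adopt this estimate in these two groups, and measure blood directly in others or whenever a miss of 8 mm Hg would alter management.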